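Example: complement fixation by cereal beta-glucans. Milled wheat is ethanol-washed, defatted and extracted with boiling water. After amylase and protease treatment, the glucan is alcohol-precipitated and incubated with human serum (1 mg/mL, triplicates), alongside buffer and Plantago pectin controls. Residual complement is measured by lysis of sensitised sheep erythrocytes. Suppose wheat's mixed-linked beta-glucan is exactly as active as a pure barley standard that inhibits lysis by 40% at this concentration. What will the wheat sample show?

Let's follow the glucan from the grain to the tube. Wheat starts with roughly 0.5–1% mixed-linked beta-glucan, against about 4–5% in barley, and much of it stays in the residue after water extraction. Wheat also contains several percent arabinoxylan, with the water-extractable part making up roughly 0.5% of the grain.

Ethanol washing and defatting remove small sugars and lipids. Boiling water dissolves some glucan along with arabinoxylan, starch and protein. Amylase and protease deal with the last two, but nothing digests the arabinoxylan, and alcohol precipitates it with our glucan. A few percent contamination would hardly dilute the sample, but here we should expect arabinoxylan to be the main component.

When we weigh out 1 mg/mL, we therefore add perhaps 0.1–0.3 mg/mL of beta-glucan. If the remainder were inert and the response roughly proportional, we would see about 5–15% inhibition. Arabinoxylan may consume complement too, and the erythrocytes cannot tell us which polymer was responsible. To restore 40%, it would have to be about as potent as the glucan. Neither the buffer nor the pectin control would reveal this.

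So we should not expect the wheat sample to reproduce barley's 40%. A lower value is likeliest, but the actual figure depends mostly on the arabinoxylan and cannot be predicted from the glucan's activity. We should measure beta-glucan content and sugar composition, treat with a glucanase-free xylanase, reprecipitate, and compare at equal glucan concentrations. Loss of activity after lichenase digestion would then tie the effect to the glucan.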